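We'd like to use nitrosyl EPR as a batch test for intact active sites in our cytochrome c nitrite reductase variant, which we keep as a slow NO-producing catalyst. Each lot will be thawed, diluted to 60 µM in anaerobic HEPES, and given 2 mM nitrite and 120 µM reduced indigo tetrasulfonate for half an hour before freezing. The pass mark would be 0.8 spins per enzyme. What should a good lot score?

Your test counts sites by their being occupied, although they unload continually and there is little to drive reloading. A count of that kind reports how well formation is competing with loss. As the driving supply runs down, perfectly sound sites stand empty and go uncounted.

The NO release that makes your catalyst useful also consumes its two equivalents of dye. Expect even an excellent lot to score only about 0.3–0.5, so you would be discarding good enzyme. Half an hour may be short as well, since nitrosyl can go on accumulating in variants beyond an hour. The likely reason is that sluggish release of the proximal ligand draws the reduction forward.

Make the sites fill before you count them, by supplying enough free NO to drive the dissociation in reverse. After your half-hour reduction, add roughly 30 equivalents of DEANO, 1.8 mM final, from 20 mM stock in anaerobic dilute NaOH. Cap for another 60 minutes, freeze anaerobically, and correct for the added volume. A good lot should then score near one, which you should confirm on a trusted lot before adopting the pass mark.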